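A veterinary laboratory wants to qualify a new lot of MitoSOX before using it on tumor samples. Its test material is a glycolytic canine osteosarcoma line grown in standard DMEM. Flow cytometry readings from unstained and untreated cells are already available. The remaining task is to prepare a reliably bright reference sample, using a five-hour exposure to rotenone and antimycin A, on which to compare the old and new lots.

Fluorescence reflects superoxide that reaches the dye before cells remove it. Brightness therefore depends on both production and defense. The inhibitors promote production, but glucose supplies ATP and NADPH, probably sustaining defenses even at high doses. Withdrawing glucose alone supplies little stimulus. It follows that a large signal may require both together.

Rinse the cells, then give 0.5 µM rotenone and up to 100 µM antimycin A in glucose-free medium for five hours. Stain and measure live cells. Since findings differ among laboratories, first check each treatment alone and combined against untreated cells.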